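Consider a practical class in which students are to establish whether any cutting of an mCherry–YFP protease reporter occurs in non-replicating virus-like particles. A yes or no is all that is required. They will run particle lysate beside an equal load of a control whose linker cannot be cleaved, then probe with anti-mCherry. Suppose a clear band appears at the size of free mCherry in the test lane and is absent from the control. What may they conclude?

They may conclude that cleavage occurs. Care is needed when such a blot is used to say how much reporter is cut, because in particle lysates anti-mCherry gives a several-fold lower fraction than anti-GFP, probably through under-detection of free mCherry. Here the question is only whether any product forms. Under-detection can weaken a band but cannot create one, and the empty position in the uncleavable control ties this band to cutting of the linker. No second antibody or release assay is needed, and the students should record a positive result.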